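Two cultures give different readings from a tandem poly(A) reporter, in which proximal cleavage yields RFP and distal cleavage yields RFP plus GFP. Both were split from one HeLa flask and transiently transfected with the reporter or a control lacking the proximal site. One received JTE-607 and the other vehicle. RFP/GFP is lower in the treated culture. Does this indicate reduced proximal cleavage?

The usual approach is to compare the transient ratios directly, which can understate differences between cell lines. Such comparisons call for piggyBac integration. These cultures came from one HeLa flask, however, and transient transfection is adequate for detecting inhibition within a line.

Proceed with the data you have. Calculate median log2(RFP/GFP) in RFP-positive cells, subtract the control construct's value under the same treatment, and compare drug with vehicle across independent transfections. A consistently lower corrected value indicates reduced proximal usage, as expected when cleavage is inhibited.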